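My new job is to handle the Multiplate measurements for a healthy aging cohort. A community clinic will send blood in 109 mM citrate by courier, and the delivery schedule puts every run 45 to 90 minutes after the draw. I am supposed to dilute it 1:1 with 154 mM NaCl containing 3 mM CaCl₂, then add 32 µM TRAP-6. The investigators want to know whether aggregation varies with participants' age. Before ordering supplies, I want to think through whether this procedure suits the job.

Citrate ties up calcium, so putting some back makes sense. I do remember an exception with TRAP. When healthy adults' citrated blood is tested only about five minutes after collection, plain saline gives roughly 20 units more than the calcium diluent. Someone obliged to test that quickly would use saline and establish a range for it.

Could any of my samples be that fresh? They all come by courier, and the earliest run is at 45 minutes. The latest is at 90, so the whole schedule sits comfortably inside the routine 30 to 120 minutes. By then the calcium diluent gives the stronger response, by around 20 units.

That settles it. I have no reason to add a holding period, compare diluents or build a second range. I just need the collection time on each label and the run time in the log, as with any aggregation sample.

I will order the saline with 3 mM CaCl₂ and run the cohort on the existing procedure.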